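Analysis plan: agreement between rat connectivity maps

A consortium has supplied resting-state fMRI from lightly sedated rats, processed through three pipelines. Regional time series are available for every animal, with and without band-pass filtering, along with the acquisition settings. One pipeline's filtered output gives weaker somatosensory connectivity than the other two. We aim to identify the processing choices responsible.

We will verify the delivered processing before consulting the documented differences, because a listed step may never have run. The human ABIDE release has this fault: its NIAK files are the same under both filter labels, although its other three pipelines are band-passed. A similar fault here would make a filtering effect look like a pipeline effect.

For each rat and pipeline, we will calculate max|filtered − unfiltered| on a common atlas. Zero identifies a duplicate. We will then plot spectra using each scan's repetition time to establish which files are filtered. Attenuation above the upper cutoff will decide this, since detrending also removes slow fluctuations.

Next, we will apply a single band-pass to all confirmed unfiltered series. Correlations will be converted with z = arctanh(r), and each animal's pipeline gap will be calculated per network, before and after matching. The change will be reported as the mismatch's contribution. Human data suggest a modest effect, but its size in sedated rats must be measured.

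Registration, smoothing and motion handling will remain untested explanations for any remainder until varied individually.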